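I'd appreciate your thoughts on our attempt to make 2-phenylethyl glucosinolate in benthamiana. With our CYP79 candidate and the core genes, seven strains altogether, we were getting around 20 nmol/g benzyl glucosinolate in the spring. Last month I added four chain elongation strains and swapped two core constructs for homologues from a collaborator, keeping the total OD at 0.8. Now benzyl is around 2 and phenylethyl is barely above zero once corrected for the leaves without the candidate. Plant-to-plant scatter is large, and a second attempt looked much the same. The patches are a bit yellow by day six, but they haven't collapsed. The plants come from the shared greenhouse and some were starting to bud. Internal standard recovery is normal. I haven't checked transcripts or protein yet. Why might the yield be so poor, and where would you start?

I'd suspect the chain elongation strains and the two swapped core constructs first. Elongation can remove benzyl without giving phenylethyl, possibly by supplying competing substrates, diverting phenylalanine or stressing the tissue, while the swaps could create a bottleneck in the shared steps. Budding plants come next, as they often express poorly and unevenly. Dilution alone is unlikely to cost tenfold, since each strain only fell from about OD 0.11 to 0.07, and mild yellowing by day six is common.

Start with four mixes: the spring seven, those seven with the swaps, and each set plus chain elongation. Hold every strain at OD 0.07, balance with empty vector, and include p19 throughout. Compare them within each of six plants, four to five weeks old without buds, rotating positions and harvesting on day five.

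Report unsubtracted values beside your no-candidate controls. Host background can disappear when an active CYP79 is added, so subtraction could hide a trace of product, though it can't explain your tenfold drop. If those controls contain phenylethyl, check whether it persists with an unrelated enzyme such as CYP79D2.

If the swaps lower benzyl, restore the originals, then sequence and test the homologues singly. If both seven-strain mixes work and elongation lowers benzyl, look for glucosinolates from elongated leucine and methionine, and omit the elongation genes one at a time. If everything recovers, blame the plants. If even the spring mix fails, restreak from glycerol stocks and check expression with GFP.

Save some crude extract to measure homophenylalanine, which will tell you more than transcripts. Its absence points to elongation, especially MAM specificity or plastid targeting. If it accumulates without phenylethyl, your candidate may prefer other amino acids, so try a CYP79F from a producer such as Barbarea vulgaris.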